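Golgi-Cox staining is meant to reveal the branching of neurons by steeping brain tissue in metal salts. In warm solution, however, previously frozen, unfixed human tissue digests itself, leaving far fewer cells to be seen.

An adjuvant is meant to strengthen a vaccine, yet at body temperature one formulation can abolish a protein's detectable antibody binding within days, for unknown reasons. Both treatments allow the material to change in unintended ways while it sits.

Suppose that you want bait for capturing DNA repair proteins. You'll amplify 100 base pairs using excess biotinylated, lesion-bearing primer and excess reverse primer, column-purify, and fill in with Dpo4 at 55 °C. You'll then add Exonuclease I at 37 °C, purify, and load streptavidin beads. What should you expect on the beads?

Expect full-length bait, possibly mixed with primer dimers. Your digestion is the unguarded incubation and, as in the tissue, an enzyme already present does the harm. Dpo4 can extend primers that pair on cooling, producing exonuclease-resistant duplexes. Those carrying biotin would occupy beads, and you could credit their binding partners to your intended bait.

We advise against relying on digestion to prevail. Unless primers are undetectable on a sensitive denaturing gel, remove Dpo4 and dNTPs by column directly after fill-in. Bring the eluate to 1X ThermoPol and add 0.5 µl of Thermolabile Exonuclease I per 100 µl. Incubate for 4 minutes at 37 °C, inactivate for 1 minute at 80 °C, and purify again before loading the beads.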